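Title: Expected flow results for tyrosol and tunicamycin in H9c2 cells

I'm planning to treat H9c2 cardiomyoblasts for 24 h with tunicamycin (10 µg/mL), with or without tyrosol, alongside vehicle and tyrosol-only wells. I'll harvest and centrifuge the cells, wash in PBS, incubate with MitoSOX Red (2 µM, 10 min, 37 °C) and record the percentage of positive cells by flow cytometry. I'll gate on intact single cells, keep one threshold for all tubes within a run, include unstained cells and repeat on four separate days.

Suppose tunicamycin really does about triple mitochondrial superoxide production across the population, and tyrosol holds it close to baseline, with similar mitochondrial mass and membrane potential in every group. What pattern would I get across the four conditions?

I start with what sets the signal. MitoSOX accumulates in mitochondria according to membrane potential and becomes fluorescent on oxidation. With potential and mitochondrial mass similar across groups, loading should be comparable, so brightness should mainly follow oxidant production.

Could the assay be too insensitive to see the change? The probe competes with superoxide dismutase and captures only a small share of the superoxide, but that share still yields more product when production rises. To hide a tripling, autofluorescence and nonspecific oxidation would have to swamp the signal. Even if background made up half the baseline fluorescence, total brightness would roughly double, which flow cytometry readily detects. Loading at 2 µM for ten minutes is reasonable and limits the redistribution of dye seen at higher concentrations.

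I also wonder about the threshold. If it sat so low that nearly all vehicle cells were positive, the percentage would have little room to rise. That is easy to spot on the histograms and to avoid by placing the common threshold near the upper edge of the stained vehicle population. Median fluorescence from the same files would confirm the shift.

I therefore expect a low percentage of positive cells with vehicle, a similarly low value with tyrosol alone, a clear increase with tunicamycin, and a return to near vehicle with tunicamycin plus tyrosol. The percentage need not rise exactly threefold, because it depends on the threshold and the width of the distribution, but that pattern should hold across the four days.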